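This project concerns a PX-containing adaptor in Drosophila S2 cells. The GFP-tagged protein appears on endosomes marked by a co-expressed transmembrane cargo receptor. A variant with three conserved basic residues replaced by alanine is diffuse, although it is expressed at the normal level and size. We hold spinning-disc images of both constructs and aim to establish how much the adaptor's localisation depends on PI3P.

The usual first analysis would assign the whole difference between the constructs to PI3P. We will not do so, because apparent pocket residues can support protein association. In mammalian TKS5, R42A eliminates detectable lipid binding but mostly spares endosomal recruitment. R93A mostly spares lipid binding but eliminates both MT1-MMP association and recruitment. Combining them makes a modest lipid input look essential.

1. We will make each of our three substitutions separately, treating assignments from alignment as provisional.
2. As the decisive test, we will assay each for lipid binding and for co-immunoprecipitation with candidate endosomal partners, using both full-length adaptor and isolated domain. Candidates will include our marker receptor, which could be the recruiter. We will select variants that lose one activity and keep the other, which also argues against gross misfolding.
3. We will segment endosomes and divide their background-corrected GFP intensity by that of the cytosol, since scoring cells as punctate or diffuse hides partial losses. Adaptor and receptor levels will be matched, because excess receptor could drive recruitment.
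4. We will image wild type during acute PI3P depletion. SAR405 at 6 µM acts within 15 minutes in mammalian cells, and a PI3P reporter will check that it works in ours. Any pool held by another lipid should persist.
5. We will compare full-length partner with a version lacking its cytosolic tail, in cells without the endogenous partner, which could otherwise mask the requirement.

We will conclude that both inputs contribute if the selective mutants agree with lipid depletion and tail deletion. If only the combined mutant is informative, we will report that an intact domain is required and leave the lipid contribution unresolved.

The TKS5 precedent rests mainly on cancer cells overexpressing MT1-MMP, so we will also check endogenous expression levels. Liposomes will test for binding that strips miss, and co-immunoprecipitation will be reported as possibly indirect association.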